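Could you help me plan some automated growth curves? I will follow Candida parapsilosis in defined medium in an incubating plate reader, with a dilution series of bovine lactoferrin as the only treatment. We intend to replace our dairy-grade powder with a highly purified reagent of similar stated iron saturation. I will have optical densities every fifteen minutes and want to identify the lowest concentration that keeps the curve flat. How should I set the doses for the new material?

Carrying the old doses over could give you a plate of rising curves and the false conclusion that lactoferrin cannot inhibit your strain. A very pure product can have a minimum inhibitory concentration (MIC) some eight times that of dairy powder, even after matching iron removal. That is known from MICs for a few products, so check how your own pair behaves in the reader.

First, run replicate dilution series of both on one plate. Use the same endpoint time and definition of no growth throughout. If both MICs are measurable and agree within replicate variation, record the new lot and switch.

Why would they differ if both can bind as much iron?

The cause is unknown. Iron is important, as loading active powder to around 70% saturation eliminates measurable inhibition, but removing iron only modestly helps a weak product of this kind. Active fragments or other milk proteins in the powder might explain the remainder. Neither explanation is established.

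If your MICs clearly differ, continue as follows.

1. Divide each product into three portions and leave one untreated.
2. Deplete the second by dialysing for 24 hours against pH 3 citrate and then for 24 hours against water.
3. Load the third with ferric nitrilotriacetate, at two irons per protein, for 1 hour at pH 7.4. Follow with 48 hours of dialysis against water.
4. Measure protein again so that dilution is not mistaken for weakness. Obtain iron by ICP-MS, and divide moles of iron by twice the moles of protein to get saturation.
5. Record curves for all six preparations in one run. Compare treatments within a product to assess iron, and the depleted pair to assess source.

If the weaker product catches up on depletion, that implicates iron. A gap remaining at similarly low saturation implicates something else about the products. Set your doses from the chosen lot's measured MIC, and keep the powder if only it inhibits within your working range.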